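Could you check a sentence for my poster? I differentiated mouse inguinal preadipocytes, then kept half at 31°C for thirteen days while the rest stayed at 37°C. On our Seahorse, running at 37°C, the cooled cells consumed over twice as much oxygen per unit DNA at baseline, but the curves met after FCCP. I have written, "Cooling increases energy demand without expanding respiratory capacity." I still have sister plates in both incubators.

That sentence could deny a gain your cells really made. A 37°C measurement can erase the cooled cells' lead after FCCP while leaving their basal increase visible.

Use the sister plates to assay both groups together at 31°C and at 37°C. Subtract the rotenone/antimycin background, then test whether the gap between maxima depends on assay temperature. This check matters because the effect is documented in only one laboratory.

If the poster cannot wait, write: "Basal respiration increased. Maxima were similar at 37°C, which can mask an increase, so capacity and reserve remain unresolved."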